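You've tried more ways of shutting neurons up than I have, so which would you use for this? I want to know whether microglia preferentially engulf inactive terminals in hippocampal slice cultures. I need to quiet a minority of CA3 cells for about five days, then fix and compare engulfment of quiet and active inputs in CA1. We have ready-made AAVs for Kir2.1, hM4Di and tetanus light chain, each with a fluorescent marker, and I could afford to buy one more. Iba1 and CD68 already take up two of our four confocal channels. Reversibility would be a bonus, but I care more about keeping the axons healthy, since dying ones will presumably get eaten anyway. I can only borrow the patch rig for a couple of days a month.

I'd use tetanus light chain. It blocks evoked release for days without dosing, generally leaves axons intact over that period, and needs little patching.

1. Inject CA3 sparsely, aiming for 10 to 20 percent, and allow about a week for expression before counting five days.
2. Buy a spectrally distinct, fluorophore-only AAV for active inputs, excluding double-labelled axons. Red proteins outlast GFP in lysosomes, so control for colour with sister slices carrying each fluorophore without toxin.
3. Normalise engulfed volume to each colour's axon volume, and check for beading.
4. Stain sister slices for uncleaved VAMP2, confirming loss in quiet inputs and retention in active ones. Toxin can act without visible marker, silencing controls and masking a preference. How often in slices is uncertain. If it's common, compare against same-colour inputs in fluorophore-only slices.

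Tetanus toxin leaves spiking intact, so choose Kir2.1 if firing itself is your question, and use your rig days to verify suppression. hM4Di is reversible, but five days of silencing is hard to guarantee.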